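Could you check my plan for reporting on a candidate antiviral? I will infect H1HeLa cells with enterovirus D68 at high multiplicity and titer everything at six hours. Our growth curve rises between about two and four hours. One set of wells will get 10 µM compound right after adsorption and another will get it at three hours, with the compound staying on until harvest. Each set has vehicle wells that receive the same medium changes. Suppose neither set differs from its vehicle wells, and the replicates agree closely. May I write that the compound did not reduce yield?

Yes, you may, provided the sentence gives the dose and the addition times.

A negative result of this kind is doubtful when the drug has only ever been present from the start. With enterovirus D68 in H1HeLa cells, 20 mM ammonium chloride left on from the end of adsorption gives a normal final titer, yet the same dose first added at three hours lowers titer sharply. Someone who ran only the first schedule would miss the inhibition, however many replicates they used.

Your design already includes the addition that would expose such a pattern. Three hours falls in the middle of your exponential rise, the dose is the same in both sets, and each set has a control that is handled as it is. You can therefore proceed as planned.

1. Infect all the wells in parallel, and count time from the end of adsorption.

2. Give the first set 10 µM compound immediately, and give its controls vehicle in an identical medium change.

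3. Do the same for the second set and its controls at three hours. Leave the compound on in both sets.

4. Harvest everything together at six hours, and titer the samples by the same assay.

5. Divide each treated titer by the titer of its own vehicle control, and present both ratios with the variation among replicates. Using the matched control keeps any effect of changing the medium from being credited to the compound.

6. If both ratios sit close to one, as you suppose, write: "At 10 µM, added either immediately after adsorption or three hours later, the compound had no detectable effect on six-hour enterovirus D68 yield in H1HeLa cells."

That sentence claims only what you will have tested, and it needs no further treatment group. Report the result as a negative at that dose and those two times.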